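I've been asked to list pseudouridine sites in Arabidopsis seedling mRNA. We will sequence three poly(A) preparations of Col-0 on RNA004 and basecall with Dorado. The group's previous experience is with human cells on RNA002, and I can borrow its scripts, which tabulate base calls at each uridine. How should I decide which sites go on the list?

Those scripts recognise a modification by a mistake that one generation of sequencer made. When reading improves, evidence of that sort can vanish while the molecule stays the same.

The mistake here is calling pseudouridine as C. On RNA004 it can be nearly absent even at fully modified sites, so a mismatch filter would probably make our seedlings look poor in pseudouridine, and I might blame plant biology. For these transcripts that is only a suspicion, and other labs' results are mixed. I'll check both mismatch and Dorado's calls on modified and unmodified oligonucleotides in a few plant contexts.

Meanwhile, I won't require mismatch or count C calls as modified, since they could be variants or mismapped reads. After excluding variants, I'll take sites with at least 20 reference-matching reads classified as modified or canonical. From the modified fraction I'll subtract the false-positive rate for the same centred 9-mer in unmodified in vitro transcripts, processed identically. Sites reaching 20% go on the list, and only those with independent support, such as chemical mapping in seedlings, get high confidence.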